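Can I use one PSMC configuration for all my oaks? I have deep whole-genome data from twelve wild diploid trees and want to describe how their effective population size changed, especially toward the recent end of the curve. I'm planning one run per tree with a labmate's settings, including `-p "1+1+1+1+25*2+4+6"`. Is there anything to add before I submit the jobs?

Your pattern begins with `1+1+1+1`, so it splits the default's first interval. Splitting can remove false recent spikes, but in at least one species it also adds them, which is reason to check your oaks. A lone split run would not reveal that. Run every tree with `"4+25*2+4+6"` and `"2+2+25*2+4+6"` too, keeping everything else fixed, and plot the three together. Where they agree without spikes, use the default. Otherwise, show all three, and read no history into a one-interval peak that only some settings produce.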